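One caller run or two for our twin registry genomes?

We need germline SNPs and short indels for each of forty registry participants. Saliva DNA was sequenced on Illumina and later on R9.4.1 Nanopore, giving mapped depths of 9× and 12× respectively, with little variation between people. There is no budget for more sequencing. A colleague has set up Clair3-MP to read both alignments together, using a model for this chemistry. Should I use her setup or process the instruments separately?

Best answer: The natural first move is to run both alignments together, and for your samples that is right.

Combining causes trouble when Illumina is already deep enough to settle most sites. Shallow Nanopore then introduces weak candidates and discordant repeat indels into otherwise clean evidence, which can multiply the error by two or three. Your Illumina depth is 9×, well under the rough 15× boundary. Many heterozygous sites will have too few short reads supporting one allele, so the long reads supply evidence you lack. Expect to remove something like half of the overall error.

Go ahead as follows.

1. Keep the depth report for each person with the run, and make single-platform calls for comparison. Whichever platform performs better alone is your baseline.

2. Use your colleague's joint setup for all forty. The usual preference for Illumina-only indels applies above about 15×, so it gives you no reason to split the output. Equally, do not promise the large improvements in segmental duplications that come with 30× of each platform.

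3. Validate as you would any new pipeline. Pick a Genome in a Bottle sample that was not in the training set, and reduce it to 9× Illumina and 12× Nanopore. Call it from each read set and then from both.

4. Compare those three outputs with the truth, keeping SNPs and indels apart. Look at the full genome and then at homopolymers, tandem repeats and duplicated sequence. Work out (1 − joint F1)/(1 − baseline F1). A value below one for the variants you need confirms the setup.

That check is worth the effort because the depth boundary has a thin evidence base and reports from different labs are inconsistent. Redo it if you move to newer pores or different software, and revisit the choice if these participants ever get deeper Illumina data.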